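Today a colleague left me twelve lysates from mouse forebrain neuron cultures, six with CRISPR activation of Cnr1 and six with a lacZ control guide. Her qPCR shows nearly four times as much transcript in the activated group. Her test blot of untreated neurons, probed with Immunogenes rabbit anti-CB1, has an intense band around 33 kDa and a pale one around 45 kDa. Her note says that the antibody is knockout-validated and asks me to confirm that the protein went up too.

Ordinarily I would measure the intense band or add the two together, but either could make successful activation look like failure. Loss in a knockout proves dependence on the gene without proving that a band follows increased expression. Here I expect the pale 45 kDa band to strengthen about two- to fivefold and the 33 kDa band to remain near baseline. If the pale band supplies a quarter of the control signal and doubles, the total gains only 25%.

I am therefore recording 45 kDa as my primary readout before running anything. A dilution series will establish linear conditions for each band, with two exposures if needed. I will normalize each band to loading, divide by its own mean in the lacZ samples, and report both by apparent mass, as their identities are unknown.

The evidence is limited and other labs' findings vary, so I will check the pattern in a separate batch. I also want agreement in direction with the qPCR and support from a second CB1 antibody.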